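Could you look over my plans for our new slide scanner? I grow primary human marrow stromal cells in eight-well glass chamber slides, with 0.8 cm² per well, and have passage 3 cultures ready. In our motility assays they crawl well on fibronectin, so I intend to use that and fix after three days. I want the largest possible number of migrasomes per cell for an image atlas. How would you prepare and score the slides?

The migrasomes in such images have two origins. Some grow on fibres behind crawling cells, while others grow on fibres left when a stationary cell pulls in an edge. Your motility assays speak only to the first, so they cannot identify the most productive coating.

The main change I suggest is poly-L-lysine. Expect it to yield more per cell than fibronectin, laminins or collagen IV. It probably grips fibres better, although it is unknown whether more migrasomes form, more stay attached, or both.

1. Apply 5 µg/cm². The concentration in µg/mL is 5 times the area in cm² divided by the volume in mL, so 0.2 mL in your wells requires 20 µg/mL. Give neighbouring wells the same dose of fibronectin.
2. Plate cells at passages 3–5 in low-glucose DMEM with 10% fetal calf serum, leaving room between their fibre networks.
3. Fix with paraformaldehyde after about 24 hours. Waiting three days risks fewer migrasomes on cells and more lying loose.
4. Label with fluorescent wheat germ agglutinin. It stains membranes generally, so confirm a subset with TSPAN4.
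5. Scan a generous margin on all sides of each cell. Search fibre lengths, junctions and tips for both small triangular and large round migrasomes, and list detached ones separately.
6. For each coating and replicate, score over 150 cells for the fractions with fibres and with migrasomes, and over 50 for the number per cell.
7. Run three independent experiments and choose by median count, checking that the same coating wins each time.

Support for this ranking is still narrow, so let those fibronectin wells tell you how much you gain. If the atlas also needs migration trails or cells on a physiological matrix, prepare those pictures on fibronectin or laminin-411.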